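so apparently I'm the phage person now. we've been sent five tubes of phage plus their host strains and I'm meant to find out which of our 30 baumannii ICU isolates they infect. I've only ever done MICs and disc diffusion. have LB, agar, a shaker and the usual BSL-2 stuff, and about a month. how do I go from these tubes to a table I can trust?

Grow fresh stocks, spot dilutions of each phage on lawns of every isolate, then check the pairs without plaques in broth. A month is enough. You'll also need 0.22 µm filters, a centrifuge and SM buffer (100 mM NaCl, 8 mM MgSO4, 50 mM Tris, pH 7.5).

In week one, practise on the supplied hosts, following any instructions from the sender. Mix 100 µl of log-phase culture into 4 ml of LB with 0.5% agar and 5 mM MgSO4 at about 48°C, and pour over an LB plate. Once set, spot 5 µl of tenfold phage dilutions, from neat to 10^-8, let them dry and incubate overnight at 37°C. Plaques are little holes in the lawn, and ten in the 10^-6 spot means 2 × 10^9 plaque-forming units (PFU) per ml.

To make stocks, add about 10^7 PFU to 10 ml of the matching host at OD600 0.2 and shake for three to six hours. Spin, filter and titre, aiming for at least 10^9 PFU/ml. If yields are poor, soak an almost completely lysed plate in 5 ml SM for a few hours and filter that. Handle one phage at a time, refrigerate stocks and save some of each original.

In week two, run the same dilutions on your isolates, with all five phages on one square plate or two to three round ones. Include a buffer spot and each phage's own host every day, and do three runs from separate cultures.

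Use weeks three and four for repeats and broth checks, because some baumannii phages multiply in liquid on isolates they never plaque on. Working in batches, add 10^4 PFU/ml to overnight culture diluted 1:100 in LB and shake at 37°C for three days, transferring 1:100 daily. Filter and titre on the supplied host. Include phage-only, isolate-only and supplied-host controls. Titres well above the phage-only tube, with no plaques from the isolate alone, mean replication. Repeat any positives.

For the table, divide the lawn titre on each isolate by the titre on the supplied host to get efficiency of plating. Common bands are high at 0.5 or above, medium from 0.1 to 0.5 and low below 0.1. Keep separate categories for no effect and for clearing without plaques. That last one is the classic trap, because concentrated phage can kill without multiplying, so only score infection when you see individual plaques or replication in broth, each in its own column. Note any hazy halos separately, as they usually reflect capsule digestion.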